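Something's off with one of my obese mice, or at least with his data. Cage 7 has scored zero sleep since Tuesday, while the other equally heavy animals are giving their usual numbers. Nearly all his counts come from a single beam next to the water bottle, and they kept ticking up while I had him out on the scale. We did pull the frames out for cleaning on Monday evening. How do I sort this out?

That beam is giving false counts, since it kept firing with the mouse out of the cage. The software needs an unbroken stretch of inactivity to score sleep, typically 40 seconds, so one flickering beam is enough to give you zero. Most likely the frame went back slightly out of position on Monday, and the beam now grazes the bottle or spout. Next most likely is cleaning residue or water on the optics, followed by a loose or damp connector.

Put him in a holding cage, open the live beam display and remove the bottle. If the counts stop, reseat the frame so the beam clears the spout, matching its height to a working cage, and check for drips. If they continue, wipe that emitter, its detector and the cage wall with a damp lint-free cloth, dry them and check that the frame is square. Then power down, once it won't interrupt the other recordings, and dry and reseat the connectors.

If it still ticks, swap the frame with a good one. A fault that follows the frame means a sensor needs repair, while one that stays at position 7 points to the cable or input channel. In the meantime, use a spare frame or disable that beam if the software allows. Before putting him back, confirm that the empty cage gives zero counts for 15 minutes with the bottle in place, and that each active beam responds to a pen.

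Exclude cage 7's sleep and activity data from Monday evening until the fix, and note why. You may be able to rescore the raw data without that beam, but first check that dropping it barely changes his earlier results. Otherwise, record him again after a day to settle. If the bottle was leaking, replace it and any wet bedding. Running the same empty-cage test after every cleaning will catch this before it costs you data.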